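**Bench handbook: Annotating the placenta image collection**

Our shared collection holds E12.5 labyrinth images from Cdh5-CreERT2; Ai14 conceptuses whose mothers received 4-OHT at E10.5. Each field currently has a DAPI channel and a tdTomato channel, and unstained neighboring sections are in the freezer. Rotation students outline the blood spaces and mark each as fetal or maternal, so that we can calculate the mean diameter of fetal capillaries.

1. Never call a space fetal because its border is red. Sinusoidal giant cells and syncytiotrophoblast I are labeled too, so tdTomato also borders maternal blood.
2. Costain for MCT1 and MCT4, and image confocally. Expect labeled MCT1-positive layer I and unlabeled MCT4-positive layer II, which is why MCT4 alone misses the problem.
3. Measure only lumens confirmed by Endomucin or CD34 on adjacent sections, because tdTomato marks trophoblast, endothelium and roughly 70% of hematopoietic progenitors.
4. Verify these layers in each batch, since the supporting evidence is limited.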